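## A little CHAPS preserves binding, but a lot brings back oligomers

When a membrane protein is monomeric but inactive in one detergent, and active but oligomeric in another, it is tempting to mix them and favor the gentler one. That can cost you the monomers.

With human melatonin receptor MT1 from Pichia, Fos-choline-14 alone gives monomers that do not bind ligand, while CHAPS alone gives mainly oligomers that do. Adding just 0.1% CHAPS to Fos-choline-14 gives monomers that bind. This is well below the critical micelle concentration of CHAPS, about 0.5%. With Fos-choline-14 unchanged, raising CHAPS to 1% during extraction and 0.5% during purification gives oligomers or aggregates. These look fairly uniform by electron microscopy, so check particle size as well as uniformity.

## Why the mixture might work

Fos-choline-14 may strip essential lipids or obstruct the binding site, while CHAPS may leave lipid-protein complexes that support binding. How a little CHAPS preserves binding in monomers is unknown. Some of the benefit could instead come from extra cholesteryl hemisuccinate, a stabilizer added along with the detergents.

## Purify with 0.1% CHAPS

For this receptor, use the following mixture, which gives active monomers where neither detergent alone does.

1. Extract with **0.25% Fos-choline-14 and 0.1% CHAPS**.
2. Run affinity and size-exclusion chromatography in **0.1% Fos-choline-14 and 0.1% CHAPS**.
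3. Collect the monomer fraction and measure its ligand binding.

Workable starting conditions are 2 mg/mL membrane protein for extraction, with cholesteryl hemisuccinate at about one tenth of the detergent weight in both extraction and purification buffers.

The purified receptor's affinities broadly track those in mammalian membranes, with some large exceptions, and it activates G protein in nanodiscs. Only about a tenth of the protein binds ligand in a filtration assay, so base quantitative work on measured binding sites.

Either the detergent ratio or the absolute CHAPS concentration could be what matters. If you need to adjust the mixture, first try holding Fos-choline-14 constant and finding the lowest CHAPS level that preserves binding.

## Choosing a mixture for another protein

Other proteins and expression hosts may behave differently, so compare conditions before scaling up, trying the low-CHAPS mixture first. Split one membrane batch, extract with 0.25% Fos-choline-14 plus 0, 0.1% or 1% CHAPS, and purify in 0.1% Fos-choline-14 plus 0, 0.1% or 0.5% CHAPS, respectively. Measure size-exclusion profiles and binding in the monomer fractions.

Adopt the condition that gives the largest amount of active monomer, and screen other detergents if none gives any.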